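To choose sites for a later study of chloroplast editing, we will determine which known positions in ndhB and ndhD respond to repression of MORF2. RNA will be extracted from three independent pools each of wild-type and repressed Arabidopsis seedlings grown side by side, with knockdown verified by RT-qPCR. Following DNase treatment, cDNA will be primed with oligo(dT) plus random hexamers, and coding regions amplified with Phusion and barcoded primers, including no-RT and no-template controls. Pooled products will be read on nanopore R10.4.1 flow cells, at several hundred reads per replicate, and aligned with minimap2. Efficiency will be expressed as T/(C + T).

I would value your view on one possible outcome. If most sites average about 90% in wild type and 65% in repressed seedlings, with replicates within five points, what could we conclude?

Standard cDNA methods were built around polyadenylated nuclear messages, whereas chloroplast transcripts generally lack stable tails and are polyadenylated mainly during degradation. Oligo(dT) alone could therefore sample an unrepresentative pool. Here the random hexamers also prime the ordinary transcripts, so that concern is largely met. Abundant plastid DNA would read as unedited C, but it would need to supply more than a quarter of the repressed samples' templates to turn 90% into 65%. DNase treatment and clean no-RT controls would exclude that.

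Nanopore error is another consideration. The sequenced material is ordinary amplified DNA, with each edit represented as T, so the basecaller faces nothing unusual. Errors of roughly a percent or a few at a given position affect both groups and cannot plausibly create a 25-point gap. Sampling error at several hundred reads is also only about two or three points.

Repression could additionally increase the share of immature, less edited transcripts or disturb plastid development. That bears on why editing falls, but the measured sites would still be responding to repression.

The outcome would show that MORF2 repression lowers steady-state editing at most of the assayed ndhB and ndhD sites by about 25 percentage points, or 28% relative to wild type. Sites with a consistent drop across the three pools are sound choices for the later study, and any unchanged sites would make useful comparisons. Direct action of MORF2 at each position would remain a separate question.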